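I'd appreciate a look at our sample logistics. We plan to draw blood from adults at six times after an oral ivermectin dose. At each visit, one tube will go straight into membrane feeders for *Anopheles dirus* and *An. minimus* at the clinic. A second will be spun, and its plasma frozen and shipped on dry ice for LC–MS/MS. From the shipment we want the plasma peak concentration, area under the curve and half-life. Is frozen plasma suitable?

Yes, it is. The shipped plasma goes only to an instrument, and your mosquitoes get fresh whole blood.

The concern with plasma arises when it becomes the meal. At concentrations around the LC50, spiked human plasma is less deadly than blood for *An. dirus* and deadlier for *An. minimus*, even though feeding rates and survival without ivermectin are comparable. Anyone feeding it would need a separate calibration for each species. That difference in lethality has no bearing on a chemical measurement of how much drug the plasma contains.

Follow your usual procedure.

1. Record the actual time of each draw, and give the paired tubes matching identifiers.
2. Separate and freeze the plasma promptly, keeping storage and transport within the analytical method's validated conditions.
3. Quantify ivermectin against plasma standards, with the normal quality control samples.
4. Calculate the peak, area under the curve and terminal half-life for each participant, and report them as plasma values.

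You have no need to add red cells or run extra mosquito feeds for these samples. Freeze and ship them as planned.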